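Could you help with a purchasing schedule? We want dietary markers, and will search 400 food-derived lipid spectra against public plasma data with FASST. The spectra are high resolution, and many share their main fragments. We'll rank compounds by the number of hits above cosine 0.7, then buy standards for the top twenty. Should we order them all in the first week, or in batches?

Either schedule commits money to a ranking made from reduced copies of the data. A quick comparison of that sort probably overlooks disagreements in whatever was left out, and so accepts too much.

FASST scores simplified spectra, so your leaders may just be the lipids whose main fragments are commonest. Inflation can differ between queries, which means you could buy the wrong twenty and miss a useful marker.

Order nothing until every hit has been rescored against its raw spectrum, because the search score only makes it a candidate. Spend the first stage retrieving the original scans, excluding any you can't get. Recalculate cosines from the unfiltered peak lists at 0.02 Da tolerance, and retain scores above 0.7 with at least three matched ions. Don't substitute one correction factor for the whole list. Rank on the retained hits, then place your order.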